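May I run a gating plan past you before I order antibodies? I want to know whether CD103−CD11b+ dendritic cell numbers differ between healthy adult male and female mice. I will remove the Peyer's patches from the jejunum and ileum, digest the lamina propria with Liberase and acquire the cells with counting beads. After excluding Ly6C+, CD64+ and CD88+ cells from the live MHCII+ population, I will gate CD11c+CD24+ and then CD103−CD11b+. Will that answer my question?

Yes, your plan suits this tissue. The place where that gate misleads is healthy mouse colon. There it includes two CD14+ subsets, CD26+ dendritic cells and CD26− macrophages that lack CD64 and CD88, and you have to stain CD14 and CD26 together to count them apart from conventional dendritic cells.

You are sampling jejunum and ileum. Healthy mouse small-intestinal lamina propria lacks both subsets, and its CD14+ antigen-presenting cells are all CD64+. Your exclusion step therefore already removes them, and there is no hidden CD14+ population to split.

Keep CD88 in the panel, since it stains small-intestinal macrophages much more brightly than CD64 does, by a margin that depends on the reagents. Take the same regions from males and females, and apply your gates in the order you describe. Convert the final events to cell numbers with the beads, and keep CD103+ dendritic cells as a separate count.

Order the panel as written, and compare the sexes using the ordinary CD103−CD11b+ gate.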